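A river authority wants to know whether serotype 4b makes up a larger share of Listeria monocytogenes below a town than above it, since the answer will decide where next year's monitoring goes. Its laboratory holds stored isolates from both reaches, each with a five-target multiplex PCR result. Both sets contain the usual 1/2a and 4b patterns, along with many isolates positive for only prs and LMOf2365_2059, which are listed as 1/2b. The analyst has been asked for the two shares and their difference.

Start from what produces a band. The PCR detects marker genes, which can be gained or lost without any change in antigens. A typical 4b strain gives prs, LMOf2365_2059 and LMOf2365_1900. Remove the last, as in the 4b clone ST782, and the 1/2b pattern remains. A typical 1/2a strain gives prs and lmo0737. Add LMOf2365_2059 and remove lmo0737, and the same pattern appears. Both groups live in surface water.

The two-band count B in each reach is therefore a sum:

B = T + H + A

Here T counts true 1/2b, 3b or 7, H counts hidden 4b, and A counts hidden 1/2a. With N isolates in total and F already assigned to 4b, it follows that:

4b share = (F + H) / N

Using F/N assumes that H is zero. If ST782 is concentrated in one reach, that assumption could create, erase or reverse the difference. Repeating the PCR, even in silico, merely measures B again, so H needs independent evidence.

1. Keep profiles separate from serotypes, and mark all B isolates provisional. Also flag those combining prs, lmo0737 and LMOf2365_2059, which suggests 1/2a or, with LMOf2365_1900, the 4b variant IVb-v1.
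2. Sequence these isolates and cluster them with references of known serotype by core-genome multilocus sequence typing. Lineage II reveals A. Because T and H share lineage I, only identifying the clone separates them.
3. Alternatively, use full serology, in which O antigens reveal H and flagellar H antigens reveal A.
4. Let these assignments override the bands, and check the flanking genes of missing markers to exclude assembly gaps.
5. Recalculate both shares and subtract, giving a confidence interval. Label any U unchecked isolates "PCR profile IIb, serotype unconfirmed," and report a range from (F + H)/N to (F + H + U)/N.

No general correction factor exists. Estimate each reach's error rate as isolates reassigned divided by two-band isolates checked.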